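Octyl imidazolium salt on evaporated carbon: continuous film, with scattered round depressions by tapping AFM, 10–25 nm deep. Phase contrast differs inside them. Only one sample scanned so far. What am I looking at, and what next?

My best bet is that these are early dewetting holes, nucleated at dust or patches of different surface chemistry. The phase contrast fits a floor of carbon, a thin bound liquid layer or exposed support, though it doesn't prove any of them, since phase also responds to film thickness and tapping conditions.

Compare their depth with the liquid and carbon thicknesses first. Flat floors near the liquid's depth, especially with raised rims or a central speck, favor dewetting. Force curves inside and outside will help, because a thick liquid layer gives a long capillary pull on retraction.

The next possibility is pits or pinholes in the carbon itself, so scan an undosed chip from the same batch. If it has similar features, recoat on freshly cleaned substrates. Even if it doesn't, imidazolium liquids can open thin evaporated carbon after dosing, at least on indium tin oxide. Once the AFM is done, check inside the holes by SEM at about 50,000× for support grains, retracted carbon or nanodroplets. If you find them, lower the dose and exclude those areas, since they no longer show wetting of carbon.

Tip effects come third, since tapping on liquids can distort or even invert heights. Rescan at a gentler setpoint, then zoom out. Depths that change sharply with setpoint, or holes confined to the scanned area, implicate the tip.

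Then image the same spot after an hour and again the next day, noting the humidity. Growth or merging over intact carbon would be strong evidence for dewetting, though pinned holes may stay put. Repeat on a second sample before changing the recipe. If it is dewetting and you need a closed film, use fresh carbon or a brief, gentle plasma treatment, keep it dry and image promptly.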